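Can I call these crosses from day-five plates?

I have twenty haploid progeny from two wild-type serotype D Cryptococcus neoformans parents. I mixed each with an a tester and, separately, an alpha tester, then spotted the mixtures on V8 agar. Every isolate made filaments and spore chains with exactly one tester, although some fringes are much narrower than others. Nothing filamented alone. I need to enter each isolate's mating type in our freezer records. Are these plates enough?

Yes, they are. Record an isolate as alpha if it mated with the a tester, and as a if it mated with the alpha tester. A narrow fringe with spore chains counts just as much as a broad one. Keep photographs of both pairings and the unmixed control, and repeat any doubtful call alongside the known parents.

Fringe size becomes treacherous when people use it to decide whether a gene promotes or represses mating. Losing a repressor can bring filaments out by roughly 8 hours while leaving a smaller fringe than wild type days later, which invites the opposite conclusion. For that question, you would spread a diluted mixture thinly and compare onset and filamentation among separated interior cells. Labs have had mixed results with this effect, so you would also check it against ordinary spots in your own strains.

Your freezer records ask only which partner each isolate mates with. Starting sooner or finishing earlier cannot change that answer, and your unmixed controls show that the filaments needed a partner. Enter the types as they stand.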